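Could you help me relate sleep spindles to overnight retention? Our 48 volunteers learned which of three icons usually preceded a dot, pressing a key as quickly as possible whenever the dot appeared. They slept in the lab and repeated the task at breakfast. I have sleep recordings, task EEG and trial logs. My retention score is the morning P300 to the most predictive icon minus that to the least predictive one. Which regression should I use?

Validate the score first, because someone who remembers the icons but seldom prepares could score zero. Within each volunteer, recompute the subtraction using trials paired on response time, within 5, 10 and 15 ms. Then, for the most predictive icon alone, subtract the slowest third's P300 from the fastest third's. If matching erases the effect and speed recreates it, your regression would concern cue use, so measure retention by forced choice. An effect surviving every tolerance supports sensitivity beyond speed. Laboratories disagree here, so check both contrasts before fitting anything.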